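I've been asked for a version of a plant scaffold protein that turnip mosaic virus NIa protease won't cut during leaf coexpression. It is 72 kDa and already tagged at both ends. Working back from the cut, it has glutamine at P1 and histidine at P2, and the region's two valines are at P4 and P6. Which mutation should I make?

Glutamine to alanine is customary, but I'd be relying on a tiny change to abolish a reaction, and those often leave a remainder. The second valine catches my eye. When one sits at P5, the mutant can still be cut, probably because a one-residue upstream shift puts valine at P4 and the new alanine just after the cut, at P1′. That calls for alanines at both P2 and P1.

The escape needs the valine and the small residue in the same register, though. My spare valine is at P6, so it reaches P4 only with a two-residue shift. That puts histidine at P1′, and histidine isn't small. None of the other shifts has valine at P4.

With no shifted register fitting, I'll make the ordinary P1 alanine mutant and run the usual blot for fragments beside wild type.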